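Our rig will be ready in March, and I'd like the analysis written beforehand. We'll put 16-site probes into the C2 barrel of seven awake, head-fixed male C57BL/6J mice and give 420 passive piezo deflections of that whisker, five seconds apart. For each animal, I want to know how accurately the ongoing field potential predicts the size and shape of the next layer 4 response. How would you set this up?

Use the site nearest layer 4, and spend your effort on the spectral predictor. The usual 1–5 Hz power ratio understates predictability in mice like yours. Fitting the band to each recording raises held-out variance explained by about half, after which your other fifteen sites add nothing.

1. Hold back 126 trials and train on 294. Use only filters that cannot leak the response backward.
2. Subtract onset voltage from each response's first 25 ms, extract two principal components and bin their weights into quintiles.
3. Compute activation in millivolts by subtracting the mean from −1000 to −200 ms from the mean over the final 10 prestimulus milliseconds.
4. Using the 2 s before deflection, divide power at 1–X Hz by power at 1–50 Hz, stepping X from 5 to 40.
5. Predict each quintile mean from both features with a Gaussian-kernel support vector machine (scale 3, box constraint 1).
6. Choose X by five-fold cross-validation, expecting roughly 27.

For each mouse, report X and the variance explained on the 126 untouched trials, alongside a shuffled-label control.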